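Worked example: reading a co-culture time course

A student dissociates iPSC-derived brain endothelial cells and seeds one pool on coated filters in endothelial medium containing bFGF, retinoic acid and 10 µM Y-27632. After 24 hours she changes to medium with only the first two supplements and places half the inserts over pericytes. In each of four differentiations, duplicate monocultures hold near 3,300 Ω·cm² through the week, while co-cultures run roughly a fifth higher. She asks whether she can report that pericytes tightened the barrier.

She can use the ordinary comparison. A pericyte benefit becomes ambiguous when endothelial cells are replated without ROCK inhibitor, because the monoculture may then reach only half its potential resistance and pericytes can simply make up the deficit. Here, every filter received Y-27632 for the first day, and the controls stayed high. That source of ambiguity is absent, and she has no need to repeat the work with a different seeding procedure.

For each reading, she subtracts the resistance of a blank filter and multiplies by the membrane area. She averages the duplicates, then compares co-culture with monoculture within each differentiation, which gives four paired observations. Her report should show the absolute peaks, the mean paired difference with its confidence interval, and daily values divided by the corresponding monoculture peak.

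A consistent gain over these controls supports additional tightening by pericytes in her line. Since resistance reflects the passage of ions between cells, her conclusion should concern paracellular tightness and make no claim about transcytosis.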